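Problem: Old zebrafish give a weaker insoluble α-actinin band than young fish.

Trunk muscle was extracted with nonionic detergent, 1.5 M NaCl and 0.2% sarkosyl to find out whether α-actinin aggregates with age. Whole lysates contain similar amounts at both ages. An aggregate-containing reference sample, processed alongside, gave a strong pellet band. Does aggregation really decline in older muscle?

α-Actinin crosslinks actin filaments, which can survive these washes. Your band may therefore be mostly working protein, whose loss could conceal growing aggregates. The reference shows only that aggregates are recovered.

To fix this, probe the pellets for actin and strengthen the extraction on spare muscle until actin is undetectable but the reference aggregate persists. Extra sarkosyl alone may fail, so include sucrose washes and overnight salt with DNase. Compare ages using that preparation. Meanwhile, report possible loss of cytoskeletal binding, with aggregation unresolved and possibly increased.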